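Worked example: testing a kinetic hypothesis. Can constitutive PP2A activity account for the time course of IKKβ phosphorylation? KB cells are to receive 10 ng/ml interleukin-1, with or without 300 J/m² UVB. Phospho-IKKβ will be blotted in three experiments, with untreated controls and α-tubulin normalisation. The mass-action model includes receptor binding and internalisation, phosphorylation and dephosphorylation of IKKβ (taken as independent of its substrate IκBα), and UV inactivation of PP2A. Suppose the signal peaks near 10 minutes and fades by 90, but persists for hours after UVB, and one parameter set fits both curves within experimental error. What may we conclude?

In this model, phospho-IKKβ reflects a balance between receptor-driven phosphorylation and steady removal of phosphate. Internalisation shuts off the input, so even a constant phosphatase produces a peak followed by a decline. When UVB inactivates the phosphatase, the signal persists.

Could omitting kinase–substrate complexes matter, if bound IKKβ is shielded from PP2A? A large, changing fraction of the kinase would have to remain bound during the decline. However, catalytic complexes typically last roughly seconds, and most IκBα is degraded early, whereas the decline takes tens of minutes. Modest shielding would mostly be absorbed into the fitted dephosphorylation constant, so the simplification is reasonable.

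We may conclude that constitutive PP2A activity, together with receptor internalisation, is sufficient to account for the transient signal, and that its inactivation by UVB can account for the persistence. These data require no inducible phosphatase or additional feedback loop. The fit establishes that the hypothesis works quantitatively, although it does not exclude other mechanisms or independently identify the phosphatase as PP2A.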